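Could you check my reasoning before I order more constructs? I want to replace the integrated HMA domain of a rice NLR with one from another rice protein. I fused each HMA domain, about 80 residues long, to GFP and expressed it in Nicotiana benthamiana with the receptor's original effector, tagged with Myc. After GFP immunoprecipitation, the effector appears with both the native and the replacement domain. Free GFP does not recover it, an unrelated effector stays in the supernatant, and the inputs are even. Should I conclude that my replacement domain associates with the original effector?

A co-IP band arises when the prey holds on to some part of the bait, either directly or through other proteins. Its meaning therefore depends on what the bait contains.

With a full-length chimeric NLR, the original effector can come down through retained regions of the receptor, even if it neither binds the replacement domain nor triggers a response. That experiment needs a domain-deleted receptor from the start.

Your baits contain only the HMA domain and GFP, so no other receptor region is available, and you have already excluded GFP. Your reading is right: the replacement domain associates with the effector in leaf extracts. Deleting the domain would just recreate your free GFP control.

Carry on as usual:

1. Repeat the pull-down with independent plants, keeping inputs comparable.
2. Test the purified proteins by calorimetry or analytical gel filtration to find out whether the contact is direct.
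3. If you want to lose the original specificity, consider another donor domain. If retaining it is acceptable, build the chimera and score cell death with its helper.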